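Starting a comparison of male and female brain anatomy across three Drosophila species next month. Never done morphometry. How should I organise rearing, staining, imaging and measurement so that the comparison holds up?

Process all six groups side by side in at least three independent batches, so that handling never lines up with sex or species. Aim for 15 to 20 usable brains per group, dissecting half as many again, and use two or three strains per species if possible. Pilot five per group first.

Rear on the same food at a temperature all three tolerate, usually 22 to 25°C, with about 50 larvae per vial, because crowding changes brain size. Collect virgins, dissect at five to seven days, and record thorax length.

Fix in 4% paraformaldehyde for a timed 25 minutes, then give nc82 (1:30) and secondary two to three days each at 4°C. Mount in one medium with roughly 200 µm spacers, mixing groups on every slide, since squashing easily mimics anatomy. Image whole brains at about 0.5 × 0.5 × 1 µm in random order, correcting z for any refractive index mismatch.

For a few predefined regions, segment blind in ITK-SNAP, retracing ten brains to check repeatability. Search the whole brain too, using ANTs registration to a mixed-sex template for each species and comparing local volumes, correcting for multiple testing. Standard compartments miss the strongest sex differences in melanogaster, the male-enlarged protocerebral arch, ring and lateral junction, which cut across their boundaries. Other species may differ, so map each separately.

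Model log volume against sex, species and their interaction, including batch, strain and log volume of the remaining brain. The interaction tests whether dimorphism differs between species.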